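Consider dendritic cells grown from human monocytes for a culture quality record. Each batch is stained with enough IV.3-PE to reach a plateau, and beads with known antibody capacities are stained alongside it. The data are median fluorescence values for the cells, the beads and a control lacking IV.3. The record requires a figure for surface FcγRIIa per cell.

Mask FcγRIIb with unlabeled aglycosylated 2B6 (N297Q) in each tube used for this figure. The reason follows from how the signal arises.

Fluorescence reflects bound antibody. Fitting log capacity against log bead fluorescence, converting, and subtracting the converted control therefore gives bound IV.3, wherever it sits:

N ≈ s × A + f × B.

Here A and B are the IIa and IIb sites, and s and f are their occupied fractions. Counting requires s ≈ 1, but at that concentration f is appreciable. Dilution lowers s along with f. The control contains no IV.3, so subtracting it leaves f × B intact. Generic Fc block, though usable once validated, does not prevent antigen recognition either.

Occupying IIb first drives f toward zero, leaving N ≈ A, in antibody-binding sites. Because B may vary by batch, a one-time correction cannot substitute. Incubate cells on ice in azide buffer with 10 µg/mL 2B6 for about 15 minutes, then add IV.3 for about 20 minutes without an intervening wash.

Not every laboratory finds the same cross-reactivity. Estimate your f × B as unblocked minus blocked signal, and confirm that blocked blood B cells read near background.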